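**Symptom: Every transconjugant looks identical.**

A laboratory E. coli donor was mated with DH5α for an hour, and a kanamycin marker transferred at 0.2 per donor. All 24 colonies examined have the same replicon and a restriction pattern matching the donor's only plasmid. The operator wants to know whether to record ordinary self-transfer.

**Action:** Record self-transfer and carry on with DH5α.

Uniform colonies can mislead when a marker leaves a donor with several plasmids at around 10^-7 or less. The recipient may then determine which rearrangements you recover, which calls for several recipients and re-mating from a common host. Reports of that effect are mixed, so check for it if you meet those conditions.

Here, a lone plasmid moves efficiently and arrives unchanged. Rare rearrangements cannot account for that frequency, and identical colonies are expected. Confirm as usual that neither parent grows on the selection plates.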